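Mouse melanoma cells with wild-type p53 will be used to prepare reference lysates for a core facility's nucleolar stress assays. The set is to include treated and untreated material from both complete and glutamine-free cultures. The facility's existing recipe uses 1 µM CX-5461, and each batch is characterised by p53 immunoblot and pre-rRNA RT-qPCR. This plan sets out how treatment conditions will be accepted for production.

Qualify the dose separately in glutamine-free medium, testing up to 10 µM before making a batch. The existing recipe could yield a supposedly stressed reference with neither depleted pre-rRNA nor elevated p53. Glutamine-deprived cells can resist 1 µM while continuing to produce uL5 and uL18, yet show both changes at about 10 µM. That rescue is known from colorectal cancer cultures and needs verifying in this mouse line.

Cultures will spend 16 hours with or without 4 mM glutamine, then 8 hours in vehicle or 1, 2, 5 or 10 µM drug. Primers will target the mouse 5′ external transcribed spacer, and each medium's vehicle will define its baseline.

The lowest concentration changing both markers will be accepted. Absence of both changes will prompt a dose review, and only depletion without p53 will prompt downstream investigation. An MDM2 inhibitor will confirm that p53 is inducible.

Release will also require nascent RNA labelling to confirm inhibition. Given the drug's topoisomerase II activity, γH2AX, uL5/uL18 knockdown and a BMH-21 dose series will be used to assess specificity.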